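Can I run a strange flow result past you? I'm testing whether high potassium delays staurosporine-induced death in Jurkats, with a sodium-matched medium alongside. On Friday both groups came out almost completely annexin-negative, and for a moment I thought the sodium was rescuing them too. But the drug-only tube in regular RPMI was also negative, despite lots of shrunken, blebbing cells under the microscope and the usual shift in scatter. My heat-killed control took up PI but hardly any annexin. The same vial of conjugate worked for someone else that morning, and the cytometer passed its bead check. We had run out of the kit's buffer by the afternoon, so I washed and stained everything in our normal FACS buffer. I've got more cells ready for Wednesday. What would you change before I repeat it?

Change the staining buffer. Annexin V needs calcium to bind phosphatidylserine, and FACS buffer is usually calcium-free PBS, often with EDTA. PI doesn't need calcium, which explains your heat-killed control.

If the kit buffer won't arrive in time, make 10 mM HEPES, 140 mM NaCl and 2.5 mM calcium chloride at pH 7.4. Avoid adding calcium to PBS, as it can precipitate. For Wednesday:

- Wash once in EDTA-free PBS and once in binding buffer, then resuspend at about a million cells per mL.
- Stain 100 µL with your usual annexin and PI amounts for 15 minutes at room temperature in the dark.
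- Add 400 µL of binding buffer and read within an hour without washing. Binding is reversible, so calcium must stay present.
- Use the same buffer for every group, and keep the scatter gate wide enough to include shrunken cells.

Beforehand, if you can, treat spare cells with 1 µM staurosporine for three to four hours and stain half in each buffer. Signal only in binding buffer confirms the cause. If both are negative, borrow your colleague's working buffer and check your detector settings against theirs.

Friday's annexin results can't tell you about rescue, but compare the scatter plots for an early hint, bearing in mind that high potassium can itself alter cell size.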